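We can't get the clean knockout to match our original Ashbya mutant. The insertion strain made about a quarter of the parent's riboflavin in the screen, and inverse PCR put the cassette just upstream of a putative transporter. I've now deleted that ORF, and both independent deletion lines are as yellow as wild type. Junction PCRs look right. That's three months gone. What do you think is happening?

Most likely, losing that transporter was never the cause, but first make sure it is really gone. Ashbya is multinucleate, so a heterokaryon can give perfect junction PCRs while wild-type nuclei keep it yellow. Run a PCR inside the ORF, and if it amplifies, isolate single spores under selection and retest.

If the deletions are pure, my best bet is that the insertion changes expression nearby. A cassette upstream can drive the transporter harder, which a deletion wouldn't mimic, or disrupt a neighbor's promoter in this very compact genome. RT-qPCR of the transporter and both neighbors in the original mutant and parent should show which. Then overexpress whatever went up in the parent, or complement whatever went down in the mutant.

The other candidate is an unrelated mutation, second insertion or rearrangement. The deciding experiment is to amplify the cassette with 500 to 1,000 bp of each flank from the mutant and recreate that allele in the parent. Assay three homokaryotic lines for riboflavin per dry weight, alongside the parent, original mutant and deletions, since color can hide a moderate drop.

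Low production confirms the locus. If they are normal, or you can't confirm both original junctions, sequence the mutant and parent, preferably with long reads. Keep your deletion lines as controls, and hold off on further knockouts until then.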